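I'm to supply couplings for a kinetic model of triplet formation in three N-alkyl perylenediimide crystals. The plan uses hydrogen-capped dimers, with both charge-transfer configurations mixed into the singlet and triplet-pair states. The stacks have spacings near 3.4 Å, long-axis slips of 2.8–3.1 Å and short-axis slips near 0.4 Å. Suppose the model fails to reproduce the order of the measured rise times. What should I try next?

Missing charge-transfer mixing would be everyone's first suspect, but the plan already includes it.

I'm less comfortable about calculating an interaction between molecules whose edges have been cut away. A group can be irrelevant to its own molecule's energy levels and still lie against the partner's active orbitals. Deleting it may then change the interaction while every monomer check looks fine.

At these slips, the alkyl hydrogens sit over the neighbouring π core. That is probably why the chains can change the fission coupling by up to about twofold. The error goes either way, and the rate depends on the square, so I could get the wrong order and blame a perfectly good kinetic scheme. A common scale factor wouldn't rescue it.

My next move would be to restore the chains, locate the contacts and rebuild each dimer with at least N-ethyl, oriented as in the crystal, at unchanged slips and spacing. I'd skip methyl, which loses the same contacts as hydrogen. For each crystal, I'd compare the coupling with the full-chain value at one affordable level, lengthening the cap if they disagree. Then I'd rerun the kinetics with the validated couplings.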